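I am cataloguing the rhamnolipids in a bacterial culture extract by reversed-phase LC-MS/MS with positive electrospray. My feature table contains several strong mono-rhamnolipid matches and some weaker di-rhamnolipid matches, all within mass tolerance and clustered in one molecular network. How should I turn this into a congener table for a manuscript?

People usually count every match or treat lighter coeluting ions as fragments, but both habits overlook that electrospray can apparently add rhamnose. Even networked di-rhamnolipid ions may originate from mono-rhamnolipids.

Compare chromatograms for matching-chain pairs differing by 146.0579 Da, and list both only when they peak separately. When a weak heavier ion exactly shadows its partner, provisionally report the mono-rhamnolipid and mark the other as a suspected artifact. Support for addition is limited and sugar loss also happens, so verify that standards separate and test whether pure mono-rhamnolipid, similarly concentrated, produces the heavier ion.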